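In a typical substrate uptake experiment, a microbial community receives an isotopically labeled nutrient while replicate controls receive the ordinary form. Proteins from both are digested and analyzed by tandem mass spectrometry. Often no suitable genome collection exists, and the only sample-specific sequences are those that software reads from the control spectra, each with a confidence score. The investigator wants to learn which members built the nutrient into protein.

Start from what a correct identification requires. The true sequence must be in the database, and it must outscore every other candidate of that mass.

Lowering the confidence cutoff helps with the first condition but harms the second. Unfiltered predictions can be wrong roughly ten times as often as right, and some errors are equal-mass variants shaped by the very spectra being searched. These can win, and decoys do not expose them. Striking out a false winner leaves its spectrum unassigned, so the label still never reaches its owner.

The net effect of tightening the cutoff is therefore the number of true peptides released from competition minus the number excluded. This can be positive, but only if tightening happens before the search.

Accordingly, pool the control predictions, keep Casanovo scores above 0.99, and search them uncleaved at a 1% false discovery rate before quantifying incorporation. The balance is poorly known for diverse communities, so perform a new search for each of several cutoffs. Prefer whichever maximizes labeled peptides seen in at least two samples and found in plausible reference proteins.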